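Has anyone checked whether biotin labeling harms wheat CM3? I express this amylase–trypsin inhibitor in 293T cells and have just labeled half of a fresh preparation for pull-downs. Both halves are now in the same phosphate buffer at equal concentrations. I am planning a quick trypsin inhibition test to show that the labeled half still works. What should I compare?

Your CM3 is a lone subunit made in human cells, and that form can fail to inhibit trypsin or α-amylase before any labeling. Try α-glucosidase. Preincubate the yeast enzyme with dilutions of each half, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and measure rates at 405 nm. Percent activity retained is 100 × IC50(unlabeled) / IC50(labeled). Evidence for this target is sparse, so first confirm that unlabeled CM3 inhibits dose-dependently and a mock purification does not. Binding in your pull-down still needs its own control.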